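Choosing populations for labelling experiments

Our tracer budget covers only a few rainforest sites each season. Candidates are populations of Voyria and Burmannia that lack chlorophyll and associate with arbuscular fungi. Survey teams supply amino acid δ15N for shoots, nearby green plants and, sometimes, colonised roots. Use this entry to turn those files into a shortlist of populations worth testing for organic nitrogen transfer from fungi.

1. Never exclude a population for having a trophic position near 1. In fungus-fed plants, phenylalanine (Phe) can gain about 10–20‰ over the fungus while glutamic acid (Glu) changes little, making Glu − Phe look autotrophic.
2. Require young, fungus-free shoots and several autotrophs from replicate 2 × 2 m plots, because stage and location affect δ15N.
3. Subtract the plot's autotroph mean from the shoot value separately for Glu and Phe. This preserves the signal that the shortlist depends on. Roughly 9‰ each is a guide for arbuscular partners.
4. Subtract fungal values likewise, to see which compound rose in the plant. Colonised roots are a rough substitute. Failing that, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which adds no independent evidence.
5. Shortlist populations where both compounds clearly exceed reference scatter and Phe rises more over the fungus. Check bulk isotopes and nitrogen concentration for agreement.
6. Do not rank dependence by enrichment, which cannot measure it. Collect fungal material when you return, because the expected offsets have little replication.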